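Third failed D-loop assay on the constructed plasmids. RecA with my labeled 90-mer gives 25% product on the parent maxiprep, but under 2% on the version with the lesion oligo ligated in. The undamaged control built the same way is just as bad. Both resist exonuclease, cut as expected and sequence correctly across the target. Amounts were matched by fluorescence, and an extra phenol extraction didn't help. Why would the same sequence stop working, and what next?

Your constructed plasmids are almost certainly relaxed, while the maxiprep is negatively supercoiled. Ligation closes the circle without supercoils, and a 90-mer D-loop depends heavily on the energy of negative supercoiling to form and to survive removal of RecA. Exonuclease resistance, digestion and sequencing would all look normal, and the equally poor undamaged control points away from the lesion.

Run the parent and both constructs on 0.8 to 1% agarose without ethidium, then stain afterward. I expect the constructs to run near the nicked position or as a short ladder. Ethidium in the gel would make relaxed closed circles look supercoiled. For a functional test, relax some parent with topoisomerase I, which should drop its yield to about that of your constructs.

Then supercoil both constructs with E. coli DNA gyrase in the supplier's ATP-containing buffer, starting at about 2 to 5 units per microgram for an hour at 37 °C. Treat the relaxed parent alongside, since recovery toward 25% validates the whole procedure. Remove the enzyme with SDS and proteinase K, clean up, and check the gel again. Measure concentrations afresh, preferably by A260, because dye binding depends on topology. Don't amplify the constructs in bacteria, as you would lose the lesion.

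If gyrase is troublesome, treat with eukaryotic topoisomerase I in the presence of ethidium, or ligate with ethidium present, then extract the dye. Titrate over roughly 1 to 5 micrograms per mL in dim light, and use a chloroquine gel to match the supercoiling of the damaged and control plasmids.

If properly supercoiled constructs still fail, mix one with the parent. Inhibition would suggest carryover, particularly leftover insert oligo, which can anneal to your 90-mer or compete for RecA and survives phenol extraction. Gel filtration will remove it. Finally, keep the substrates away from UV and repeated thawing, because a single nick releases all the supercoiling.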